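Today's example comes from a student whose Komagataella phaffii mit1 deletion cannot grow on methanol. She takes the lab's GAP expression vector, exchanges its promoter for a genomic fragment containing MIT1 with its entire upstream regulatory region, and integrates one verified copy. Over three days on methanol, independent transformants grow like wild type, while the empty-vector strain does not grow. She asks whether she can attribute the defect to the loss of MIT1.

When would we distrust a single complementing copy? We would do so if the GAP promoter were the cell's only means of making this activator. Methanol normally drives MIT1 expression steeply upward, and GAP does not follow. Target genes are then underexpressed and K. phaffii grows slowly, while the equivalent Candida boidinii strain does not grow at all. We would have to titrate copies against the induced native level and follow formaldehyde, knowing that restored growth need not mean a restored response to methanol concentration.

Now look at what she actually built. The GAP promoter was removed during cloning. Her gene is driven by its own regulatory region, so methanol can induce it in the ordinary way, and one copy is the natural dose.

We therefore read this like any complementation test. The deletion fails to grow, the vector alone changes nothing, and returning the gene restores growth in independent clones. She should plot the replicate curves, report the growth rates alongside wild type, and conclude that losing MIT1 caused the defect. She has no need for a copy-number series.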